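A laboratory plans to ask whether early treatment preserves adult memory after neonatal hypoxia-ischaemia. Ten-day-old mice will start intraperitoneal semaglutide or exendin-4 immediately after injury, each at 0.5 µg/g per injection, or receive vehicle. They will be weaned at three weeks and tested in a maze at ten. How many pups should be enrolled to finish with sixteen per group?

The calculation depends on an earlier choice, that of assigning one dose to different agents. Each agent has its own usable range, and a common value can make an effective one look inert. An antibody against the cell-death protein BAK illustrates this: pre-incubation on ice suffices for the human protein, but leaves the slower-binding mouse protein apparently unaffected. Repeating the cold assay only repeats the error.

Here the dose is the common condition, and semaglutide is known to be the vulnerable candidate. In injured pups, 0.5 µg/g can cause hypoglycaemia from 30 minutes to at least 24 hours and increase deaths, although exendin-4 is tolerated. The low glucose probably obscures neuroprotection. A uniform allowance for losses could leave that group short, while extra enrolment would fill it with selected survivors of a harmful regimen.

Enrolment should therefore wait for a pilot in injured pups. Record deaths by group, and blood glucose before injection and at 30 minutes, 2 hours and 24 hours. Include a single 0.25 µg/g semaglutide dose with oral glucose, initially 2 mg/g, and a supplemented vehicle group. Once a regimen protects with normal glucose and no excess mortality, divide sixteen by its expected surviving fraction and round up.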